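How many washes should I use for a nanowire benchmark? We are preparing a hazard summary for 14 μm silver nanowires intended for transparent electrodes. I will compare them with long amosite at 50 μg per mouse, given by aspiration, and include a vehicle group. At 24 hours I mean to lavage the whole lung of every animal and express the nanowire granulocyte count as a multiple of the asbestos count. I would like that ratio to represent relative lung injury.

Washing the whole lung of every animal leaves you no unwashed tissue, and this pairing needs some. At 50 μg, long amosite causes worse lesions than your wires but can yield fewer granulocytes, sometimes barely distinguishable from vehicle. Your ratio could point the wrong way for injury. Lavage gathers free airspace cells without registering interstitial thickening or infiltrates around bronchioles and vessels, and protein, total cells and lactate dehydrogenase can also miss these changes.

There are competing accounts of the low count, with no clear front-runner. Congested areas may release few cells, or asbestos may really attract fewer granulocytes while doing other damage, and variable animals or dosing may feed into either.

Keep your three groups and replicate them well. Begin by lavaging just one lung per mouse and measuring the fluid you get back. Have the other fixed and graded blind. Stain both for neutrophils: proportionally more left after washing with amosite would indicate undercounting, while a shortage even in unwashed amosite lung would suggest that influx and injury have parted ways.

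Report fibre numbers too, because amosite supplies about a quarter as many per microgram. For uniform wires, divide dose mass by (density × π × diameter² × length / 4).

If counts and grades agree, lavage will serve for ranking. If they disagree, it is worth trying a ranking on each. Separate, identically dosed animals are one way to obtain both. For the lavage set, use three washes of 800 μl of ice-cold sterile saline. For the histology set, instil unwashed lungs with 10% formalin, fix for 4 hours, embed in paraffin and cut 4 μm sections of every lobe for haematoxylin and eosin.

Drop the ratio as a measure of injury. Put counts and lesion grades in separate columns of your summary, and leave the pair unresolved if they conflict.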